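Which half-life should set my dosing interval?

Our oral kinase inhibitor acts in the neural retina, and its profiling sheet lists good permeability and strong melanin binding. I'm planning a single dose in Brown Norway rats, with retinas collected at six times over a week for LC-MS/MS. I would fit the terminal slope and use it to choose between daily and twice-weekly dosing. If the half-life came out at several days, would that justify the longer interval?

It would only if the slope belongs to the retina. Melanin in the adjoining retinal pigment epithelium (RPE) and choroid can hold your compound long after the retina has cleared it. Once that layer is 100 times as concentrated, a 1% carryover supplies half your signal, and you may end up fitting release from pigment.

Build the curve from briefly fixed eyes, which yield retina with almost no RPE-choroid attached. Fresh or frozen dissection appears dirtier, though that is a handling impression.

1. Select an extraction solvent by its recovery from the pellet after a two-hour incubation of 1 µM inhibitor with 1 mg/mL Sepia melanin.
2. Dose about three rats for a fellow-eye comparison, with one eye fixed and one fresh. Leave each posterior segment undivided, compare weights and drug amounts, and measure drug in the leftover formalin. You need this for your own compound and strain, since fixation can do almost nothing or, as with dexamethasone in albino rats, halve the concentration.
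3. If you want fluids, take them between euthanasia and enucleation. Use a 30G syringe for about 10 µL of aqueous, and a glass capillary for about 6 µL of vitreous through a 20G hole 2 mm behind the limbus.
4. Give every time-course eye 90 minutes at room temperature in 2 mL of 10% neutral buffered formalin.
5. Take off the front of the eye, clear the vitreous and ease out the retina. Pluck off any pigment, discarding pieces that are heavily marked.
6. Strip the RPE-choroid from the sclera, and weigh, extract and assay the tissues separately.

Fit log retinal concentration against time over the terminal phase, using natural logs, and divide 0.693 by the magnitude of the slope. Recovery from fixed retina itself hasn't been established, so allow a margin and report any bias from step 2. If clean retina stays well above your effective concentration for four days, take twice-weekly dosing forward. Otherwise, choose daily.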